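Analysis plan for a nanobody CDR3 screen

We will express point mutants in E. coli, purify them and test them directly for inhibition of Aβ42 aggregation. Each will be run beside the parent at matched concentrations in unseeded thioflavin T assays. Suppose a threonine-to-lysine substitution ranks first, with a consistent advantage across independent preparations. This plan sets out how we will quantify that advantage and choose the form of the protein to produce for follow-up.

The lysine mutant will be analyzed and advanced as an ordinary screening hit. Extra validation is needed when a gain is measured on a chemical adduct and then credited to a similar natural residue. In DesAb-Aβ(3–9), for example, the stronger in vitro inhibition conferred by cysteamine at dehydroalanine 138 is not recovered by encoding lysine. Our screen involves no such inference, because the protein measured is the encoded protein we would produce. Its advantage stands whatever the mechanism, and no adduct or chemical treatment control is required.

For each preparation, we will fit the aggregation curves for apparent k₊kₙ, the product of the rate constants for elongation and primary nucleation. At each nanobody concentration, we will divide the parent's value by the mutant's, so that ratios above one indicate improvement. We will summarize these ratios on a logarithmic scale, treating independent preparations as the replicates.

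After routine confirmation of its identity and purity, the lysine mutant will be scaled up by the same expression and purification procedure used for screening.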